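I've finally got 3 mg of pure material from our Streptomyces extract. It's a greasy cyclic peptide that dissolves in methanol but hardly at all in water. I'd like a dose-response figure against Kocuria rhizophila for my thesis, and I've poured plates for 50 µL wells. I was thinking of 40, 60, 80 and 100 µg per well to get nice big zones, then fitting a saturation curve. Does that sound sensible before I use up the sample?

The most useful change is to go much lower. Your doses cover less than a threefold span, and all could be too high. Although you would expect a poorly soluble peptide's zones to flatten out, they can reach a maximum and then be gone at tenfold greater loading. Four empty results could therefore hide a good antibiotic.

Start with a 2 mg/mL stock and dilute portions in methanol to 1, 0.1, 0.01 and 0.001 mg/mL. At 50 µL each, these five solutions deliver 100, 50, 5, 0.5 and 0.05 µg. Write down both mass and concentration, and include a solvent control. Triplicates will consume about half a milligram.

On the second round, work outward from the strongest response by halving and doubling. Sample carefully between the last dose that clears and any blank above it. Lay out these plates using the broadest zone you saw, plus some clearance, even if it came from the middle of the series.

Should the top doses fail, run them again on one plate with a working dilution from that very stock. A zone from the dilution alone rules out dead compound and unresponsive bacteria.

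For your figure, show every dose, even those with no clearing, and mark where activity begins, is greatest and is last seen. Don't force a saturation curve through falling values. If the zones simply keep growing, a standard fit is fine over the doses tested. Any analogs you isolate later can start near this peptide's optimum, but they need the complete series before you write them off.

There is little evidence on how widespread this effect is, and no established mechanism. If you see it, check for deposits in the wells and try broth dilutions, scoring all concentrations. Sustained inhibition at the top in broth would suggest trouble with delivery in agar, though you should treat that only as a clue.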